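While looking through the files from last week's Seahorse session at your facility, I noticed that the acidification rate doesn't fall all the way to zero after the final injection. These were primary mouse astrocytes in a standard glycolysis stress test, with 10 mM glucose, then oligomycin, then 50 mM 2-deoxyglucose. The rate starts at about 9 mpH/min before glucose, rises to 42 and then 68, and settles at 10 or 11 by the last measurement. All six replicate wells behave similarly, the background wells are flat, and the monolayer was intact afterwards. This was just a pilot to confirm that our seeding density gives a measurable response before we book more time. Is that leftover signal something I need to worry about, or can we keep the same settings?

That leftover signal is normal, and you can keep the same settings. The rate isn't expected to reach zero after 2-deoxyglucose, because cells also acidify the medium in other ways, mainly through CO2 from respiration. The useful comparison is with the rate before glucose, and your final 10 or 11 mpH/min is essentially back at the starting 9. The small difference can reflect the time 2-deoxyglucose takes to compete with the glucose already in the well.

Using the reading before glucose as the non-glycolytic baseline, your pilot gives these values:

1. Glycolysis is about 33 mpH/min (42 minus 9).
2. Glycolytic capacity is about 59 mpH/min (68 minus 9).
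3. Glycolytic reserve is about 26 mpH/min (68 minus 42).

Those are comfortably measurable responses, and with consistent replicates, flat background wells and an intact monolayer, the pilot has confirmed your seeding density. For the full experiment, keep the time from plating to assay the same, and normalise to cell counts afterwards if your treatments could change cell number. You can go ahead and book the time.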